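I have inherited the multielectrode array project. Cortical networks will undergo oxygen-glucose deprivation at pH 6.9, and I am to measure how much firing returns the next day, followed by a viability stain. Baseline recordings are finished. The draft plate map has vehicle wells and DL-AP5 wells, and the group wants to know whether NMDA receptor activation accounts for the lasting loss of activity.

I should substitute 50 µM D-AP5 and test it against vehicle, both with and without 100 ng/mL psalmotoxin-1 to inhibit the acid-sensing channel ASIC1a. At this pH, the racemate's L-isomer boosts that channel just as glutamate does, whatever instrument reads the outcome. Even blockers lacking that action can increase glutamate during deprivation and aggravate ASIC-dependent injury, so I will assay the medium and match final pH within 0.02 units. Rescue seen only under ASIC inhibition would suggest a hidden NMDA receptor contribution. Evidence is limited, so I will also compare isomers.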